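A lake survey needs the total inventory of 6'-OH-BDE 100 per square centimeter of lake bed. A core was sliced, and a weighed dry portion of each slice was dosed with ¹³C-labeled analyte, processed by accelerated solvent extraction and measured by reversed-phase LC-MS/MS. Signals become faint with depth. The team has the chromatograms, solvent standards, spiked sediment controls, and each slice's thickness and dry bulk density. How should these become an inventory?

Start with native amount N and label amount M. Fractions f and g become an unidentified, slightly earlier-eluting OH-pentaBDE, a conversion that extraction enhances. Parent areas therefore give a ratio proportional to N(1 − f)/[M(1 − g)]. This tracks N/M only when f = g and the parents remain measurable. Faint slices can become false zeros, shrinking the inventory.

If the product responds like the parent, adding its area restores the totals:

R ∝ [N(1 − f) + Nf]/[M(1 − g) + Mg] = N/M.

So identify the product by comparing spiked sediment with standards, then follow both peaks through each injection's labeled channel as retention shifts. Count native peaks having labeled coelution and the confirmation transition, flagging product-only detections. Sum within each channel before dividing.

Standards treated identically give slope a and intercept b. For M ng of label and W g of sediment, C = [(R − b)/a] × M/W. The inventory in ng/cm² is Σ(C × density in g/cm³ × thickness in cm).

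Equal response remains an assumption. Compare product shares across channels and report spike recoveries, since the inventory could still fall short by nearly half.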